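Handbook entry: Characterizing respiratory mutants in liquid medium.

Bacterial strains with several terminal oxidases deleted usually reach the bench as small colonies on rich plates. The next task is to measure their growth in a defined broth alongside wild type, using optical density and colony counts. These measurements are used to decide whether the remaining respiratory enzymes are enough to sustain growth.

1. Restreak both strains once on agar made from the supplemented test broth. Direct transfer from rich plates can leave a capable mutant unable to start growing.
2. Seed broth equally from rich and defined plates. The benefit is known qualitatively from Cta1-only Bordetella bronchiseptica, so other strains need this check.
3. Withhold judgment until both routes are read. Growth solely from defined plates points to culture history, while two failures suggest a true defect in that broth.
4. Sequence recovered cells against their parent, because recovery alone neither demonstrates nor excludes a suppressor.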